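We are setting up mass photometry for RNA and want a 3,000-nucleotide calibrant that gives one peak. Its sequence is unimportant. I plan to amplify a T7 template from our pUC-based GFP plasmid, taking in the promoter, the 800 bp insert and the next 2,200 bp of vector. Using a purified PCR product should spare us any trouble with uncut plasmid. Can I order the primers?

Choose a different template first. That much backbone probably includes the pUC origin, which can stop about half of the T7 polymerases crossing it and give you a second, lighter peak. PCR copies the responsible sequence too. Measure from the transcription start to the origin's near edge, following transcription. If that is under 3,000 bp, amplify 3,000 origin-free bases from another source with a promoter-bearing forward primer, ensuring there is only one T7 promoter. Termination may vary with orientation and conditions, and new DNA can contain stops, so check a DNase-treated pilot on a denaturing gel.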